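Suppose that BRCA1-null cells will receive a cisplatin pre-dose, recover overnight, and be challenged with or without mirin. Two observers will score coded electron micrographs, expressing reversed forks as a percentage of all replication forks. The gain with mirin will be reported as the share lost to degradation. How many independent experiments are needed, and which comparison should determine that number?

Pre-dosing might change how many cells are replicating, but scoring per fork keeps that out of the denominator.

The weaker point is that a quantity is defined entirely by what an inhibitor restores. If the inhibited enzyme also influences how much material arrives, the difference mixes altered supply with prevented loss. Bafilomycin illustrates this: used to stop lysosomal digestion, it can leave proteins stranded in the Golgi, probably because the same proton pump is needed for their exit.

Here the supply of reversed forks depends on competition with PRIMPOL repriming, which pre-dosing favours. Mirin suppresses the detectable gaps that repriming leaves, and may move forks over to reversal. Although that redirection remains a hypothesis, it could account for the entire gain. More replicates would then give a precise overestimate of both formation and degradation.

Rescue by mirin cannot distinguish degraded forks from rarely formed ones, so base the replication on another comparison. Use isogenic BRCA1-proficient cells, whose reversed forks are protected, and compare challenge alone with pre-dose plus challenge, without mirin. These cells adapt more weakly, so use between-experiment variance from a pilot to plan for a drop of about a third. Run the null cells alongside, score internal gaps throughout, and measure degradation with matching DNA fibers. Assign degradation if mirin rescues both shortened tracts and low reversal. Assign suppressed formation if tracts stay intact, gaps increase and reversal falls in the proficient cells.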